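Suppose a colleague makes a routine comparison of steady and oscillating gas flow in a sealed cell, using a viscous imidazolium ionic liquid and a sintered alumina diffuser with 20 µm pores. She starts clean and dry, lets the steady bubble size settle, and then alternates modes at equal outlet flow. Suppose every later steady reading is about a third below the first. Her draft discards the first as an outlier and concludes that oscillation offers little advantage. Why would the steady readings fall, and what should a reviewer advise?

The draft would understate the advantage of oscillation, possibly by half or more, because it discards the only untreated control. In this kind of cell, steady flow can give smaller bubbles after oscillation than it gave beforehand. Her later readings therefore cannot stand in for the first.

The reason is unsettled. Reverse pulses may pull liquid into the pores and narrow them. The diffuser might instead be wetting gradually regardless of mode, or lingering fine bubbles might be lowering the mean.

To investigate, she can run a clean, dry diffuser steadily for the full length of the experiment, letting any drift level off. She should then oscillate, resume steady flow and size newly detached bubbles for an hour. If those match the baseline while the bulk bubbles stay small, letting the liquid clear is enough.

For this draft, she should recalculate against the first stable reading and list the later steady values separately, with their times since switching. Before each replicate, she should drain, clean and fully dry the system and confirm that the original diameter returns.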